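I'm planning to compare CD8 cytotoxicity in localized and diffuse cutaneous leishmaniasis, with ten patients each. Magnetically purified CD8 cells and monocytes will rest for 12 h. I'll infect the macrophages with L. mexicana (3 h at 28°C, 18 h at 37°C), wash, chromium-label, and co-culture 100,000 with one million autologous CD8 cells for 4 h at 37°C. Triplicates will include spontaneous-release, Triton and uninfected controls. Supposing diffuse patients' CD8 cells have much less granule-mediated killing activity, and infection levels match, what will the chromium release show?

Chromium comes only from the labelled macrophages, and a four-hour assay mainly detects rapid perforin and granzyme killing, so it is well matched to the defect you propose. With infection levels equal and autologous targets in both groups, release should follow the CD8 cells' lytic activity.

Could the CD8 cells die during co-culture and merely appear to be poor killers? They are unlabelled, so their death adds no counts. To mimic a large defect, a substantial share would have to die early, and preferentially in the diffuse group. That is unlikely in four hours with rested cells, since granule delivery begins within minutes of recognition, while activation-induced death generally takes many hours.

Calculate specific lysis as 100 × (experimental − spontaneous)/(Triton − spontaneous), using the corresponding infected or uninfected targets for each term. You should see clear lysis of infected macrophages with localized patients' CD8 cells and much lower lysis with diffuse patients' cells, possibly close to the uninfected controls, which should stay low in both groups.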